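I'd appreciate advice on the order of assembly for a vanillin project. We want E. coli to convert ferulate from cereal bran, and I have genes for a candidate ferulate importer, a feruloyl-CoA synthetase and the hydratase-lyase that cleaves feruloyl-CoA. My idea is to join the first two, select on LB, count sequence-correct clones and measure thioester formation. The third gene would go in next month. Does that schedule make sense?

Bring the hydratase-lyase forward and plan all three genes on one plasmid now. Your intermediate would import an acid and activate it with nothing to use the product.

That arrangement fails for benzoate in E. coli. The transporter BenK and a CoA-activating enzyme can each be cloned, yet the pair yields no correct clones on rich medium without added benzoate. Including enzymes that consume benzoyl-CoA makes the plasmid obtainable. Whether ferulate behaves the same way isn't established, but your schedule needn't depend on the two-gene plasmid.

To learn whether the third gene helps in your system, assemble both versions in parallel with the same vector, competent cells and uninduced LB, and compare the fractions of sequence-correct clones.

Then test the clones you intend to keep, since a toxic construct favours inactivating mutations. Assay feruloyl-CoA formation in extracts, and look for uptake by asking whether added ferulate slows growth more than in a matched strain lacking the importer. Make the three-gene plasmid this month's goal.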